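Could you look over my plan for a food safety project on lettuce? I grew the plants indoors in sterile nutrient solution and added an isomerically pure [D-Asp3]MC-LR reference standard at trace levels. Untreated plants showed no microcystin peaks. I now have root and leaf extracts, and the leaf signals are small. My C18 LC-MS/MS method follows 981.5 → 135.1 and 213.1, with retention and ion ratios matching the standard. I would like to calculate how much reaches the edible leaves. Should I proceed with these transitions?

Yes, keep them. They become unreliable when a little [D-Asp3]MC-LR is measured in natural material dominated by MC-LR. Such material can contain isomers without one of the Adda backbone methyls, which elute with the analyte and give the same two ions. That situation calls for 539.3 and 375.2 instead.

Your plants received a single pure compound in sterile solution, so there is no source of those isomers. A small peak is not in itself a reason to switch, and the stronger 135.1 signal will help with your leaves.

Prepare calibrants in untreated root and leaf extracts to allow for ion suppression. Spike untreated tissue before extraction to measure recovery, and establish a quantitation limit for each tissue. Then quantify on 135.1, accepting peaks that meet your retention and 213.1 ratio criteria, and run solvent blanks after concentrated root extracts to check carryover.

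Multiply each extract concentration by its volume, correct for dilution and recovery, and divide by the tissue mass extracted. Report that as the free [D-Asp3]MC-LR concentration in the leaves.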